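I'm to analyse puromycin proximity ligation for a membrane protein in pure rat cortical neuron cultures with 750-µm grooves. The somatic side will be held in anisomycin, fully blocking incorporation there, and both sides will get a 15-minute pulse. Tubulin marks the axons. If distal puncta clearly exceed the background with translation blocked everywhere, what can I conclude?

I'm inferring production from where a product is found, which fails when it can arrive from elsewhere. Plasma cells in capture particles can look like secretors just by catching their neighbours' antibody.

That requires another active producer. Ordinarily cell bodies qualify, since labelling them alone can give axonal puncta across these grooves within 15 minutes. Mine won't incorporate puromycin, so they'll have no tagged protein to send, and their older protein is untagged.

I can therefore take the ordinary reading. I'll count puncta per tubulin-positive area across independent cultures, and report specific signal above background as support for axonal synthesis.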